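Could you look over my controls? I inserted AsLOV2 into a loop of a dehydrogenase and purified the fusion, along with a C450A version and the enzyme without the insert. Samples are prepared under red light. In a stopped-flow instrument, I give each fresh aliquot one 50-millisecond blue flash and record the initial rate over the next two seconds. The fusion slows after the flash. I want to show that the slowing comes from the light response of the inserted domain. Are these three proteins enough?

The usual approach is to remove Cys450 and call the protein dark-locked, and its flaw is that blocking the flavin adduct does not always block signaling. When a reporter accumulates in cells over hours of blue light, C450V can still switch tenfold or more, possibly through flavin photoreduction. Q513L is the better first choice there.

Your enzyme gets one flash and is read within two seconds. There is no prolonged exposure and no reporter building up overnight, so go ahead with C450A.

1. Measure all three proteins with and without the flash, at matched concentrations.
2. Subtract the rate of an enzyme-free blank, treated the same way, from each rate.
3. Divide each corrected dark rate by the corrected rate after the flash.
4. Confirm that C450A gives a ratio near one and a dark rate resembling the parent fusion's, since a dead enzyme would also ignore light.

If only the parent fusion slows, your interpretation is supported. Reports on these mutants differ between labs, so let step 4 confirm the choice for your enzyme.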